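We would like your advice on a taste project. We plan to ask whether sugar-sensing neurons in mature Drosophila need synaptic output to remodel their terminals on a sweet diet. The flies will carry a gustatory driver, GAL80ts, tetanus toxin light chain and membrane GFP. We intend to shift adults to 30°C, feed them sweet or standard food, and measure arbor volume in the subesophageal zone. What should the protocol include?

Above all, it should establish that the silenced axons are intact. In fly olfactory receptor neurons, this toxin can damage axons even when expressed only in adults. That makes injury a risk to check in your taste neurons, where it could pass for altered remodeling.

Run a pilot to find the mildest induction that blocks output, with inactive-toxin flies treated identically. In the olfactory system, anecdotal experience with one driver favors older adults and lower temperatures. The working recipe there is rearing at 17°C, eight more days at 17°C after eclosion, and about four days at 27.5°C. It may not transfer, and a weaker driver may fail to silence, so try it beside your 30°C condition.

For each condition, test the block by recording downstream responses to sugar. Score axon integrity and absolute arbor volume blind, since scaling to each genotype's standard-food group would mask baseline shrinkage.

Adopt the mildest condition that gives blocked output and intact axons. If damage clears only when transmission comes back, use another silencing method before attributing any change in the arbors to lost output.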